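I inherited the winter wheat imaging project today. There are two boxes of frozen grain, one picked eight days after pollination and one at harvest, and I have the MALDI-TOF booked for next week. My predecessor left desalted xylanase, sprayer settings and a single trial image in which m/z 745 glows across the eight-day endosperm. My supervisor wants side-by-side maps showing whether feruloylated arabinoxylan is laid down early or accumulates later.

Ordinarily I would spray xylanase and plot 745 and 877, but at eight days that could give me a picture of acetate. Walls that young are loaded with it. Swapping a feruloyl for a pentose and an acetyl lowers the mass by two daltons, so I should expect big peaks at 743 and 875, with M+2 isotopes sitting on my faint targets. I would need around 70,000 resolving power to split them. That trial image proves nothing yet.

I therefore have to get the acetyls off. Base would take the ferulate too, so I will order a CE6 acetylxylan esterase and make sure it leaves a feruloylated standard intact. I will desalt it, mix it with the xylanase and titrate upward on eight-day sections until I see no 42 Da ladders. The harvest grain gets the same mixture to keep things comparable, and adjacent sections get only xylanase.

If 743 and 875 vanish and my targets stay, I can believe the maps and compare ferulate signal relative to the nonferuloylated oligomers.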